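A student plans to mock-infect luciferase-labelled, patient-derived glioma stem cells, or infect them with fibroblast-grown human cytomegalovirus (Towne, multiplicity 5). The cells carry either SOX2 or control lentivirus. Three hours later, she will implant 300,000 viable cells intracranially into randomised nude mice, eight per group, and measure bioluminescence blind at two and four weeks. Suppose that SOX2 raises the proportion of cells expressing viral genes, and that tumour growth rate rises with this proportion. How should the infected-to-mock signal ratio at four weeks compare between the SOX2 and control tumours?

Bioluminescence roughly tracks the number of living tumour cells. Every mouse receives 300,000 viable cells, so differences at four weeks should mainly reflect how the tumours have grown. Within each lentivirus background, the infected-to-mock ratio measures the extra growth associated with infection.

Mock tumours contain no cells expressing cytomegalovirus genes. In infected control tumours, some proportion of cells expresses them, so on the stated assumption these tumours grow faster than their mocks and the ratio exceeds one. SOX2 raises that proportion, so infection adds more to the growth rate in the SOX2 background.

SOX2 is also a stemness factor and might speed growth without any virus. Could that alone produce a larger ratio? The SOX2 infected tumours are compared with SOX2 mock tumours, so an independent effect on growth is present in both and cancels. For roughly exponential growth, the ratio depends on the difference in growth rate between infected and mock tumours, multiplied by time in the exponent. A rate increase shared by both leaves that difference unchanged. Any effect of SOX2 on luciferase output per cell cancels in the same way.

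The growth advantage compounds with time. As a purely illustrative example, if infection added one doubling over four weeks in control cells and two in SOX2 cells, the ratios would be two and four. The actual sizes cannot be predicted from the information given. Because bioluminescence varies widely between mice, the appropriate comparison is the interaction between SOX2 and infection in an analysis of log-transformed signal.

At four weeks, the infected-to-mock ratio should be above one in both backgrounds and higher for the SOX2 tumours than for the control tumours, with the gap probably wider than at two weeks.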